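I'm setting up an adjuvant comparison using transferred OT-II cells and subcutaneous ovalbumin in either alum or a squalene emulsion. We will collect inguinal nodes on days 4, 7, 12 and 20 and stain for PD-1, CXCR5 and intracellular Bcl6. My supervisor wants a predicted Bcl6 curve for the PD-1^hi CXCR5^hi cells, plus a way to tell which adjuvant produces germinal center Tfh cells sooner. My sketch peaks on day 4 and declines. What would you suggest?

Redraw the curve so that it starts at an intermediate level and climbs substantially as germinal centers (GCs) mature. Dendritic cells induce some Bcl6, but reaching the top level takes further differentiation with B cells. Memory precursors should barely dilute your gate, as they mostly sit outside it. Any decline is more likely when GCs wane.

This also affects your ranking. After influenza infection, PD-1^hi CXCR5^hi cells precede GCs and initially have no more Bcl6 than PD-1+ CXCR5+ cells. An adjuvant could therefore fill the gate first without making GC-Tfh first. Results vary among labs, and protein immunization may keep a different schedule, so run a pilot to check for the rise and measure its fold change.

1. Add a GC readout at every harvest. Count GC B cells and section a node for GL7+ IgD-negative areas.
2. Separate CD44^hi OT-II cells into CXCR5-negative, intermediate and high gates, and leave the boundaries alone across days and adjuvants.
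3. Read Bcl6 as mean fluorescence intensity, including naive host CD4+ cells in the same tube. Scoring cells as positive would make the stages look alike.
4. Work out (high − naive) / (intermediate − naive) from those intensities. Look for a move from about 1 before GCs to well above 1 at their peak. Plot the raw numbers too, since an adjuvant might change the intermediate cells.
5. Credit an adjuvant with GC-Tfh only once it has produced GCs and high-gate Bcl6 is clearly above intermediate. Their frequency should follow GC B cells.
6. When expansion has settled, stain the intermediate population for Tigit and IL-7Rα. Cells with Tigit alone lean toward GC-Tfh, and those with IL-7Rα alone lean toward memory. Confirm that Bcl6 is lowest in Tigit-negative cells, higher in Tigit+ cells and highest in GC-Tfh. Skip this early on, when nearly all responders may carry Tigit.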